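Can turning a leaf over make it wetter? Some infrared indices of water give a higher reading from the underside of a wheat leaf, although the leaf has only one water content. Tissue structure or composition probably affects the same wavelengths. Any index with a second input can flatter whatever has more of that input.

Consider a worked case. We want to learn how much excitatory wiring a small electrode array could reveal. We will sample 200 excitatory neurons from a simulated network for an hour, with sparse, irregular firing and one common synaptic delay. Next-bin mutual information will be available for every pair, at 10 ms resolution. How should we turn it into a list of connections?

This score also has a second input. We want firing that predicts firing, as the botanist wants water, but firing that predicts silence contributes as well. Such anticorrelated pairs can crowd the highest ranks in simulated excitatory populations, and most have no synapse. A cutoff high enough to exclude them would make the array seem less useful than it is.

Just as leaf faces are kept separate, separate the pairs by sign. Tabulate the source's state against the target's next state, writing 1 for firing and 0 for silence. From the four counts, calculate n11·n00 − n10·n01, and retain only positive pairs. Then remove background coordination and count connections at a fixed precision, such as 80%.

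For a model with precise timing and mixed delays, first locate each cross-correlation peak using roughly 1 ms bins, since the wrong lag can make a synapse negative. Take the sign there, and check this untested variant against the true wiring.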